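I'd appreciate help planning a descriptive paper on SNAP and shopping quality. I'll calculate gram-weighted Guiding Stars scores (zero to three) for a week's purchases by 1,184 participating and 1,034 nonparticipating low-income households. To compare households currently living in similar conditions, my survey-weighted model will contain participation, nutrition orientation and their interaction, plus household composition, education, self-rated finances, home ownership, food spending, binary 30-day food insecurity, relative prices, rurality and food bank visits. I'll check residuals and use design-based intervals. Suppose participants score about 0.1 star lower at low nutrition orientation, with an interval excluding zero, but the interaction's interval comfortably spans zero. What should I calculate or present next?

Let's put two quantities on the board. With low orientation as the reference, the SNAP coefficient is our gap of −0.1 star. The gap at high orientation is that coefficient plus the interaction. Since the interaction's interval comfortably spans zero, we have no clear evidence that the gaps differ, even if only one turns out to exclude zero.

Now we ask what else our adjustments do. SNAP may reduce food insecurity, so holding it fixed could remove part of a programme effect or introduce selection bias. The same applies to spending and food bank visits. That would matter for a total causal effect, but we set out to describe households currently in similar conditions. These covariates define that comparison, so we keep them. Even a sizeable change on dropping them would answer a different question.

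We should also ask what gram weighting does. It gives heavy items, especially drinks, considerable influence. A gap of 0.1 is equivalent to moving 5% of purchased weight down two stars, so a few categories could account for it. That would still be a real purchasing difference, provided we describe it as one week's purchases by weight.

Next, then, we calculate the SNAP contrast at each orientation level with design-based intervals. For the high-orientation contrast, the variance is the sum of the two coefficient variances plus twice their covariance. We plot adjusted means for each participation and orientation combination, give the group sizes, and report the interaction with its interval. We also calculate the overall adjusted SNAP gap, averaged over the survey-weighted orientation distribution. Our text can say: "Among otherwise similar households with low nutrition orientation, participants scored about 0.1 star lower; there was no clear evidence that this association differed by orientation." We cannot claim that orientation removes the gap, or that the gaps are equal.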